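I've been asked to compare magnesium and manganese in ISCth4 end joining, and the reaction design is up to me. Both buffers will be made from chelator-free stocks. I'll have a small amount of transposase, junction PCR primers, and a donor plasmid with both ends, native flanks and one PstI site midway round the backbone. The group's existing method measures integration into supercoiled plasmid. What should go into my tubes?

Hidden EDTA could spoil a metal comparison, but these stocks contain none.

I'm about to vary one factor while taking the rest from an assay of another step. That's risky whenever stages of a pathway favour different substrate shapes, because a poor shape can hold every condition below detection.

Here the borrowed choice would be supercoiling. It speeds ISCth4 integration, yet supercoiled donor yields no visible junction band where linearized donor yields a strong one. Restricted bending could explain this, but remains unproven, and the finding rests on one donor. I'd risk two blank lanes and the false verdict that neither metal supports joining.

Topology therefore gets my first aliquot. I'll cut the donor with PstI and purify it, which also removes the digest's magnesium, before adding 0.5 micromolar transposase. In the group's usual buffer, I'll run that beside equal supercoiled donor, linearized only after stopping, with one-ended linear and no-protein controls. Once I've confirmed junctions and chosen an incubation time from a time course, I'll compare the two metals on the same batch of precut donor.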